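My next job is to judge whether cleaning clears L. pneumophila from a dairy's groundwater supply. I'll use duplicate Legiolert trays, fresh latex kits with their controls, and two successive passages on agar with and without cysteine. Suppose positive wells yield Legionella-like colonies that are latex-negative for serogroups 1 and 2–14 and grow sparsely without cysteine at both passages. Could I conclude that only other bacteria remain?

Cysteine carried over from the tray is the usual suspect, but the second passage on fresh agar answers that.

What bothers me is inferring absence from failure to fit a standard profile. When some true members lack the required traits, that whole subgroup becomes invisible. Cell sorters meet this when they require the marker GL7 and miss a population of mutated B cells, which have probably lost it while differentiating.

Cysteine dependence and latex are my sorting gates. Anything real outside them would go uncounted, and I'd credit the cleaning with a success it hadn't earned.

Some environmental L. pneumophila do fall outside both: they keep growing slowly without cysteine and don't agglutinate, though why is unknown. So I would enter these colonies as presumptive L. pneumophila and request mip qPCR or duplicate MALDI-MS. Either can confirm, with MALDI needing at least one score above 2.00 and "no identification" counting as inconclusive. If neither test is available, my report stays presumptive.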